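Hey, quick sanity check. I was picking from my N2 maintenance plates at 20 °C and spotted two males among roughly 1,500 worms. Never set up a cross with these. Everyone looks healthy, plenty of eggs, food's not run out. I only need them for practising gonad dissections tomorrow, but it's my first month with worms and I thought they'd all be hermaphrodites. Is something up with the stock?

Nothing's wrong with your stock. N2 normally produces about 0.1 to 0.2% males, so two in 1,500 is just what you'd expect. Hermaphrodites have two X chromosomes, and occasionally one goes missing during meiosis, giving an embryo with a single X that develops as a male. No cross is needed.

If one of those males mates, you may see more on that plate next generation, because half his offspring will be male. Starting fresh plates from L4 hermaphrodites, which haven't mated yet, takes care of that. I'd only thaw a new stock if unmated hermaphrodites kept giving a few percent males at 20 °C.

For tomorrow's dissections, here's what I'd do:

1. Pick 30 to 40 L4 hermaphrodites onto a fresh plate today, looking for the pale half-moon midway along the body. After a night at 20 °C, they'll be young adults with large gonads.
2. Let them crawl briefly on unseeded agar to shed bacteria, then put five to ten in about 30 µL of egg buffer or M9 on a coverslip. Adding 0.2 to 1 mM levamisole stops them thrashing.
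3. As soon as they slow down, cut just behind the pharynx with a scalpel or two 25-gauge needles crossed like scissors. Internal pressure should push out a gonad arm. If it doesn't, try a cut near the tail.
4. Look for the clear tube with a row of large oocytes at one end. The darker, grainy one is the intestine.
5. Finish each batch within about five minutes, so the drop doesn't dry out.

Expect to mangle the first dozen or so while you get a feel for the cut.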